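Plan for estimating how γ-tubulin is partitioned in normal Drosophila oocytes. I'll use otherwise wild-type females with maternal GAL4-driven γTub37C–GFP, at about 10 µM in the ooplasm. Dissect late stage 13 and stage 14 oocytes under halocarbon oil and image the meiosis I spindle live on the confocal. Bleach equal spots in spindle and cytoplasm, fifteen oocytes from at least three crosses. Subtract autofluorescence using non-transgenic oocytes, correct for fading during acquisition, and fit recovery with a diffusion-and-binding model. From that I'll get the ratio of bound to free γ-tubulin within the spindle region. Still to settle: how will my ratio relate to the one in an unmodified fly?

The fusion protein begins as a GAL4-driven product and accumulates to about 10 µM. Native γ-tubulin is a minor protein, roughly tens to hundreds of nanomolar in typical egg cytoplasm. Even allowing a generous 1 µM for this maternally loaded isoform, the fusion is in tenfold excess, and it is comparable in abundance to αβ-tubulin itself.

After folding, γ-tubulin reaches the spindle mainly by joining Grip proteins in small and ring complexes, which are recruited through adaptors such as Grip71 and augmin. GAL4 increases none of these partners. Once they are occupied, the surplus remains unassembled, stays with chaperones or aggregates. The mobile surplus is fluorescent and enters the spindle region, where it is counted as free. Meanwhile, untagged protein occupies some binding sites invisibly.

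The ratio would carry over only if binding rose in proportion to concentration, which requires spare partners and sites even at 10 µM. That is implausible. As a rough illustration, 0.2 µM bound against 0.2 µM free gives a native ratio of 1, whereas the same sites against 10 µM give 0.02. Weak lattice binding by the surplus might add signal, but would represent a different interaction. At the bleaching step, recovery will be dominated by diffusion, leaving the small bound component poorly determined. Autofluorescence and fading corrections cannot repair this.

The measured ratio will therefore probably fall far below the native one, plausibly tenfold or more, and cannot be reliably rescaled. A better estimate needs an endogenous knock-in or a native-promoter transgene rescuing a γTub37C null, with near-normal abundance confirmed by immunoblot.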